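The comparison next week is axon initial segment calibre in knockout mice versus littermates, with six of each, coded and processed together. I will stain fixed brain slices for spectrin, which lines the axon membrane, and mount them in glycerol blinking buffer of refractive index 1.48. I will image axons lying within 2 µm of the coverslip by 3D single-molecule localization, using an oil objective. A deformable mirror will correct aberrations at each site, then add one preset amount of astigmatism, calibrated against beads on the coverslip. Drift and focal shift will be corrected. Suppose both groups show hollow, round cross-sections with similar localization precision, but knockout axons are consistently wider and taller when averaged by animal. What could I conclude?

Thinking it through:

Could knockout axons look larger without being larger? My first concern is that the calibration beads sit on glass while the axons sit in tissue. The buffer's index of 1.48 is within about 2.5 percent of the oil's, roughly 1.52, and spherical aberration grows with both mismatch and depth. At 2 µm it should be small, even before the mirror corrects it, and focal shift is handled too. Any remaining error in axial scale would mainly alter height, making round profiles oval. Here they stay round, and width, which does not rely on that scale, increases as well.

Might the mirror treat the genotypes differently? Its correction varies by site, but the added astigmatism is fixed, so each site should end up with nearly the same spot shape as the beads. If knockout tissue left worse residual aberrations, I would expect poorer precision or distorted outlines. Blur mostly thickens a ring's wall, with little movement of its peak when the centre is clearly resolved. Hollow profiles with similar precision therefore leave little room for that explanation.

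What about preparation? Fixation and glycerol can change dimensions, and antibodies displace the signal by some nanometres from spectrin. Those effects bear on absolute diameter, but coded littermates processed together share them, and nothing here suggests that one genotype would respond differently. Squashing against the coverslip would trade height for width, whereas both have grown.

Could sampling create the difference? The depth limit applies to both groups and would, if anything, exclude the largest axons, narrowing the gap. Averaging by animal gives six independent values per genotype, so one heavily sampled mouse cannot pose as a consistent effect.

I would conclude, with good confidence, that the knockout mice have larger axon initial segment calibre in the fixed tissue sampled, as outlined by membrane spectrin. None of these artefacts plausibly explains the pattern described, so the comparison can go ahead as planned.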